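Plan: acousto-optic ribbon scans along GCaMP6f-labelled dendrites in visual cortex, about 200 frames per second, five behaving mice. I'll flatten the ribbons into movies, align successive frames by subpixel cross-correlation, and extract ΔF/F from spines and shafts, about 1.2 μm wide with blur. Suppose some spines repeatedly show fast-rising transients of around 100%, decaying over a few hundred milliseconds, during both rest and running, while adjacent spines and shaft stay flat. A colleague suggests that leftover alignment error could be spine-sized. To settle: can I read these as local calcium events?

Consider what one of these spines goes through. It is carried about by heartbeat and breathing, and jolted harder when the mouse runs, but it travels with its shaft and neighbours. When its synapse fires, calcium enters, GCaMP6f brightens quickly, and the signal fades over a few hundred milliseconds as calcium unbinds and is cleared. The narrow neck largely confines that calcium, and your 5 ms frames sample the whole episode well.

Your colleague's concern is fair in principle, because a spine slipping into its measurement region would also brighten. Doubling the signal, though, would take a shift of a good fraction of the 1.2 μm width, roughly half a micrometre or more. Subpixel alignment should usually do better, and a slip that large would also change the equally narrow shaft and adjacent spines. It should produce dips as well as peaks and worsen with running. To mimic your result, one spine would have to jump alone and drift back at the indicator's decay rate, repeatedly, even at rest.

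The spine could also move through focus, which alignment within the ribbon cannot correct. However, the focus is longer axially than laterally, so this needs a still larger displacement, which the neighbours would share. Their flat traces count against that too.

So yes, read these as local calcium events, most likely synaptically driven. Residual motion may add noise or slightly alter amplitudes, but it does not plausibly explain their size, shape and confinement together.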